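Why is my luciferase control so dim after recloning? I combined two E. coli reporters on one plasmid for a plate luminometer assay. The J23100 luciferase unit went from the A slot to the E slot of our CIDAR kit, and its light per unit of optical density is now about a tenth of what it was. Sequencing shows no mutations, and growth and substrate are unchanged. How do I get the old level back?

Readings like these arise because RNA polymerase contacts DNA just upstream of a short promoter, including the four-base assembly scar. Swapping A for E can alone weaken J23100 more than tenfold, whichever reporter follows it.

Put the unit back behind A if you can. Otherwise, insert 36 random bases between scar and promoter in the dim construct, assay about two 96-well plates of clones, and keep those matching your old plasmid. Retest and sequence them, then confirm the finished construct. Don't substitute an untested "neutral" spacer, because these give unpredictable expression too.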